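A mutation in a protective protein can break the timing assumption behind an early "baseline" sample. This happens with TRF2, which keeps telomeres from being recognised as DNA damage. In immortalised human fibroblasts depleted of their own TRF2, introduced Ser62 mutants, whether alanine or aspartate, protect telomeres in interphase. Yet they allow telomere damage foci at metaphase after only 2 h in colcemid, which arrests cells in mitosis.

Normally, mitotic loss of protection appears to need about four hours of arrest. Foci at 2 h are therefore usually read as inherited from interphase, and the increase by 24 h as mitotic. For Ser62 mutants, that reading reports an interphase defect that direct scoring of nuclei does not show. A fixed metaphase spread cannot tell you when a focus formed, and subtracting the 2 h count discards any mitotic damage already present.

The likely reason is that these mutations shorten the lag before arrested cells lose protection. Alternatively, they may expose telomeres in late G2 or at every mitotic entry, regardless of arrest, which counts of unstaged interphase nuclei would miss. Either way, the early count misrepresents protection during most of interphase.

A workable approach is to score untreated interphase nuclei directly for every allele, alongside metaphase spreads after 2 h and 24 h of 100 ng/mL colcemid. Count foci where the damage marker γH2AX coincides with telomeres. Include depleted cells without rescue as a positive control, so that a low interphase count means something. Use undepleted cells to show the normal rise by 24 h, because overexpressed wild-type TRF2 suppresses it.

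To check your own mutant, compare it with the wild-type rescue in both interphase nuclei and 2 h spreads, keeping each comparison within one assay because the two resolve telomeres differently. If the mutant shows an excess only in spreads, its 2 h count cannot stand in for interphase damage.

The 2 h shortcut agrees qualitatively with direct scoring for TRF2 depletion alone, wild-type rescue and Ser65 single mutants in these fibroblasts, so it remains reasonable there. The early mismatch is known from one human fibroblast line, and whether it extends to other cells, residues or telomere proteins, or to mutations in the endogenous gene, isn't established.

By default, measure interphase protection in interphase nuclei for any new allele, and report the 2 h and 24 h counts separately instead of giving only their difference. Do not call a mutant defective in interphase on the strength of metaphase spreads alone.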